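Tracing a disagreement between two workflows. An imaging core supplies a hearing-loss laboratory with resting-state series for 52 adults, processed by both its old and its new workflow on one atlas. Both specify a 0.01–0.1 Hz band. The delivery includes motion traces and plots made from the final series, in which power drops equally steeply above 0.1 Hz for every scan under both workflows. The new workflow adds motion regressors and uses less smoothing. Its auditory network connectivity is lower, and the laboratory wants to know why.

When someone else has prepared the data, a filter named in the description may not have run. The series then keep their high-frequency power, and a comparison of workflows becomes partly a comparison of filtered with unfiltered data. In this delivery, the final series from both workflows show the same cutoff. Filtering already matches, so the analysis can proceed directly to the documented changes.

Transform each correlation with z = arctanh(r), average over the auditory network's edges, and subtract the new value from the old for each adult. The mean of these paired differences is the gap to be explained.

Ask the core for two reruns of the old workflow, one with only the extra motion regressors and one with only the reduced smoothing. Keep the participants and atlas fixed. Recalculate the gap after each, and rank the changes by how much they close, giving confidence intervals. The two contributions need not add up to the whole, because processing steps can interact. A third rerun with both changes shows whether together they reproduce the new result.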